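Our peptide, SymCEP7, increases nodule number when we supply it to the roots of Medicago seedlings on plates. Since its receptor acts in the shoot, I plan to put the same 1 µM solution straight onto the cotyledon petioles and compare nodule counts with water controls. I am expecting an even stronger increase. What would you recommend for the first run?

Dilute it a hundredfold, to 10 nM, for your main treatment. On petioles, expect 1 µM to give fewer and later nodules than water, 100 nM to do nothing detectable, and 10 pM to 10 nM to give more. Direct application probably delivers far more peptide to the receptor. Map this with tenfold steps from 1 pM to 1 µM, comparing each separately with water. Roots need about 48 hours of pretreatment, but shoot dosing can begin at inoculation. Limited evidence suggests that a day later is too late.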